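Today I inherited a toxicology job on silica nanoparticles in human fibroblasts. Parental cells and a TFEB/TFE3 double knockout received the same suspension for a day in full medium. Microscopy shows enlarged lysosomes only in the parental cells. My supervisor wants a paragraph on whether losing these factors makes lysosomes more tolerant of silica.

First I need to know whether the particles got in. Even fed, mouse fibroblasts lacking both factors can accumulate less dextran and no detectable extra cholesterol from liposomes, so tolerance could be failed delivery. Reports vary, and our human cells need their own check. I will measure internalized, labeled particles per milligram of protein across doses, subtract vehicle background, and compare lysosomes at concentrations giving both lines equal loads. A remaining difference would support a role after uptake. If loads never overlap, my paragraph must leave the question open.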